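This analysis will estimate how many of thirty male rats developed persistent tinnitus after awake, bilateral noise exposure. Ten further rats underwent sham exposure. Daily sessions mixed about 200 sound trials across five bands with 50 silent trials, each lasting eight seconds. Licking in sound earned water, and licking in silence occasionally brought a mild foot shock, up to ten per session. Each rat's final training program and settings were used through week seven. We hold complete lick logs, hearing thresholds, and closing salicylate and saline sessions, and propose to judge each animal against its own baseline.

Withholding licks in silence is a learned response that stays stable while errors still carry a consequence. Where shock is withdrawn after exposure, suppression weakens and even shams overrun a baseline cutoff. Here the training program, including its limited shocks, ran through the final week. Baseline and follow-up are therefore comparable, and we will use the proposed baseline comparison without adjustment.

1. We will discard lick-free stretches beginning on a sound trial, because these reflect inactivity.
2. For every rat and session, we will compute licks per retained silent trial, grouped by the band that came before.
3. Each cutoff will be the upper limit of four stable pre-exposure sessions, expected to lie near one lick per trial.
4. A rat will count as persistently positive if at least one band is consistently above its cutoff through weeks five to seven. Earlier sessions will be plotted but will not determine status, since initial positivity is nearly universal after exposure and can come and go.
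5. Shams will be scored identically and should remain within their cutoffs. We will also verify that sound-trial licking is unchanged and that positive and negative rats have similar hearing thresholds.
6. For negative rats, we will compare the session three hours after salicylate (350 mg/kg intraperitoneally) with the saline session. A rise in silent licking that resolves within five days will show that they could still express the behavior.
7. Incidence will be the number of persistently positive rats divided by the number of exposed rats evaluated, with an exact binomial 95% confidence interval. Any animals lost to follow-up will be listed.

The outcome will be reported as tinnitus-like behavior, since there is no independent confirmation of what the rats hear. Some apparent remission may reflect relearning under shock. We will not extend the estimate to females or to unilateral exposure under anesthesia.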